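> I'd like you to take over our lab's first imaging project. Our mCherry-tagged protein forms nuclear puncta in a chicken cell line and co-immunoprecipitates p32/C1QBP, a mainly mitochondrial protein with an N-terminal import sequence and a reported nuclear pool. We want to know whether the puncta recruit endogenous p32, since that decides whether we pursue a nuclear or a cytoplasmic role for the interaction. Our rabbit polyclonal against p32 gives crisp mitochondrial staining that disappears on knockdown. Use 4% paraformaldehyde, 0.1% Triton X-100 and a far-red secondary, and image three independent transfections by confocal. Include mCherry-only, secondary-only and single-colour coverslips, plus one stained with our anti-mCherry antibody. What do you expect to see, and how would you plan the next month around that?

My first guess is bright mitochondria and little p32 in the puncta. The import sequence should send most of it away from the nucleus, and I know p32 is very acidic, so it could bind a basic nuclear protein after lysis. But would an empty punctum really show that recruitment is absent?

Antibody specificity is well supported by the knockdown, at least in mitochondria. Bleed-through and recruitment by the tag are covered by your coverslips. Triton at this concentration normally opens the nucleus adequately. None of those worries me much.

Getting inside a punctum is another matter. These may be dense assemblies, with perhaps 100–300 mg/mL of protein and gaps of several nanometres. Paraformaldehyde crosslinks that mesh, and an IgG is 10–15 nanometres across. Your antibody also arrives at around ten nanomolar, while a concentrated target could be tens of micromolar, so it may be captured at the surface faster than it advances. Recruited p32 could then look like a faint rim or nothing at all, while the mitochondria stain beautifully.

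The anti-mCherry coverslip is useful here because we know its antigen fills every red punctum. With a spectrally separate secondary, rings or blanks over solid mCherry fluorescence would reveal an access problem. Would filled puncta clear the p32 stain, though? They would show that one antibody reaches an exposed tag. The surfaces of p32 could still be buried against its partners or altered by crosslinking there, and none of the listed coverslips would reveal it.

So I expect bright mitochondria and little punctate staining, with a real risk that this happens even if p32 is recruited. The missing control is a punctum whose p32 can be seen without an antibody.

I would spend two weeks making GFP-p32 without its mitochondrial import sequence, so that it can reach the nucleus. In week three I would run the three transfections with extra coverslips expressing this fusion, with and without your mCherry protein, and stain them all with the same polyclonal. The test is whether far-red signal rises wherever green signal rises in your puncta. Staining of diffuse fusion in those cells would confirm that the construct is recognised.

If the signals agree, an endogenous negative becomes credible. If green puncta stay unstained, the assay is blind there, and if yours never turn green, it remains untested. In either of those cases I would use week four to begin tagging the endogenous gene at its C terminus, and leave the choice between nucleus and cytoplasm open, however well anti-mCherry stains.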